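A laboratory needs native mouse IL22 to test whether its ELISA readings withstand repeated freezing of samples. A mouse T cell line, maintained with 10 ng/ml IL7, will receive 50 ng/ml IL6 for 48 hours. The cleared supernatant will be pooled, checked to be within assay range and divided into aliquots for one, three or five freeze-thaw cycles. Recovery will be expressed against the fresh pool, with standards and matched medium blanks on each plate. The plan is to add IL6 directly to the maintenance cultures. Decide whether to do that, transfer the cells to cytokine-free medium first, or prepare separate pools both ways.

A cell left in its maintenance flask will meet IL6 while it is still receiving IL7, and whatever it secretes over the next 48 hours may reflect both. That would matter if you wanted to attribute IL22 production to IL6 alone. Here the cells only have to supply the protein. Moving them to cytokine-free medium adds a spin, a wash and two days without their usual survival signal, which risks lowering the yield and releasing proteases from dying cells.

Now follow the IL22 once it is secreted. It sits in medium with IL6, leftover IL7 and other cell products, is cleared of cells, and enters a single pool. Any IL22 made before stimulation joins it and is equally useful as native material. Every aliquot then starts with the same mixture, so the culture history is shared by the fresh reference and the samples frozen one, three or five times. What differs is the freezing and thawing you mean to test.

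On the plate, residual IL7 is unlikely to be recognized by an IL22 antibody pair, and the matched medium blanks would expose background from the medium. Standards on each plate account for ordinary changes in assay response between runs. The line might make too little IL22, since IL6 does not induce it strongly in every T cell line, but your range check catches that before any aliquots are committed. The surrounding medium could also influence how well the protein survives freezing, so the result describes IL22 in this supernatant. That would be equally true after washing, and nanograms of IL7 per milliliter are too little to offer meaningful protection as a carrier protein.

Preparing pools both ways would double the work to learn about IL7 withdrawal, which is not something this validation needs. Add the IL6 directly to the maintenance cultures and proceed with one pool.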